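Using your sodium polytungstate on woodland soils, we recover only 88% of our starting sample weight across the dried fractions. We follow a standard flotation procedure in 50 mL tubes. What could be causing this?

The likeliest cause is fine mineral material being poured off during rinsing. As the polytungstate washes out, clay disperses and stops pelleting, so the later rinses lose the most. Spin longer and harder within your tubes' rating, try 4,000 g for 30 to 45 minutes, and pipette off the liquid. If it stays cloudy, collect it separately, flocculate with a little calcium chloride and recover the solids. Keep calcium away from polytungstate you plan to reuse, as it forms a precipitate.

Next, check that the starting weight is corrected for moisture. Air-dried woodland soil can hold several percent water, which looks like loss. Dry a separate portion at the same temperature as your fractions and recalculate.

Light material also clings to filters and tube walls. Rinse it off while wet, use preweighed filters, and dry the heavy fraction in its preweighed tube. Some organic matter dissolves and turns the liquid brown, but this rarely explains 12% of the mass of a mineral soil.

Do the moisture check first, then run one sample keeping every rinse. Cloudiness points to clay, and passing the rinses through a weighed 0.2 µm membrane, then washing and drying it, shows how much. Aim for 95 to 102% recovery, and for this mass check keep rinsing to below about 50 µS/cm, because leftover salt adds weight and hides losses. If you also need a carbon budget, use an unwashed heavy fraction and its salt-inclusive mass for that, since rinsing can remove carbon that no spin recovers.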